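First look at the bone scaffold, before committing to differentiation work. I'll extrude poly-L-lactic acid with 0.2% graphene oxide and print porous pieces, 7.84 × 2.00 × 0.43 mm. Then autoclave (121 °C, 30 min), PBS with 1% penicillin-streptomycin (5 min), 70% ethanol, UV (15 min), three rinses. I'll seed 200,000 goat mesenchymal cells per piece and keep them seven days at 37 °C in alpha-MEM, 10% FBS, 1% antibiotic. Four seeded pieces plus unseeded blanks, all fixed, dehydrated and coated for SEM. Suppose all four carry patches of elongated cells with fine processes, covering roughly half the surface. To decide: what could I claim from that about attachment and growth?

Elongated cells with fine processes that stay on through fixation and dehydration have attached and spread. If the blanks lack these shapes, polymer texture and medium deposits don't explain them.

Could microbes from printing survive in the pores and distort the picture? They would have to withstand 30 minutes at 121 °C in a porous piece only 0.43 mm thick, which heats through almost immediately and admits steam readily. That is very unlikely, and bacterial or fungal overgrowth would generally show in the medium or SEM by day seven. The sterilisation is adequate.

As for growth, 200,000 cells is far more than a monolayer on a footprint of about 0.16 cm², so half coverage describes how much surface they occupy. Measuring multiplication would take an early count for comparison.

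I could claim that the scaffold supports attachment and spreading of goat mesenchymal cells, with roughly half the surface colonised at seven days in all four pieces. That is a sound basis for starting the differentiation work.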